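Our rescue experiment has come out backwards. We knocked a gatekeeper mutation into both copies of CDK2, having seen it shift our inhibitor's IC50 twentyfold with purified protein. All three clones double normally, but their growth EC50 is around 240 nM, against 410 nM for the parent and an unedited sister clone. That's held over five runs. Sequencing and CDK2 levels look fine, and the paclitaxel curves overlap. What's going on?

My best bet is that the mutation has weakened CDK2. Cells can double normally with little CDK2 activity because CDK1 compensates, but that can leave them more sensitive to a compound that also hits CDK1 or another backup. Three concordant clones and your controls make a cloning artefact unlikely.

The other good candidate is reduced ATP affinity. A mutant can look resistant at low ATP, or at its own Km, yet lose that advantage in cells, where ATP protects wild type better.

Compare equal amounts of both cyclin-bound enzymes for substrate phosphorylation, ATP Km and IC50 at 1 to 2 mM ATP, with CDK1 alongside. Then measure cellular binding by NanoBRET, or follow a CDK2-dependent phosphosite such as CDC6 Ser54 after a one to two hour dose series.

Also plate parent and clones with the CDK1 inhibitor RO-3306 and, separately, a CDK1-sparing CDK2 inhibitor that the mutant enzyme resists. Extra sensitivity to only the first supports compensation.

If the mutant stays active at doses that stop growth, another target is responsible in the clones, though not necessarily in the parent, and a kinase panel is next. If its baseline activity is low or its resistance disappears, the failed rescue is inconclusive. Screen other pocket substitutions for normal kinetics and cellular resistance before editing again.

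Meanwhile, knock down CDK2 in the parent. Normal growth with the same sensitisation would support a weak allele plus a second target, and I'd then move the rescue to a CDK2-dependent, CCNE1-amplified line such as OVCAR3.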